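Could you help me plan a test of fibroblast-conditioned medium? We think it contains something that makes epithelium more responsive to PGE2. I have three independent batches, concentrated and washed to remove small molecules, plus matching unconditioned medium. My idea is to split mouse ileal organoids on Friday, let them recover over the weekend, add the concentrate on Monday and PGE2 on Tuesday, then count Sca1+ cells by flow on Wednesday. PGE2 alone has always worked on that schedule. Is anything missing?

That schedule could tell you the fibroblasts secrete no enhancer when they do. Organoids switch on YAP by themselves for roughly 72 hours after splitting, so by Monday a factor that merely sustains YAP may have little left to sustain. PGE2 works in both young and settled cultures, so your usual control would give no warning.

Split on Monday instead. Add conditioned or unconditioned concentrate on Tuesday, renew each on Wednesday with or without 500 nM PGE2, and run flow on Thursday. Use less PGE2 if it saturates the response. Keeping every arm the same age accounts for the background from splitting. Include 500 µM melatonin, with and without PGE2, to show that enhancement is detectable.

For each independent replicate, take the PGE2-induced rise in live Sca1+ percentage with conditioned medium and subtract the rise with control medium. Confirm a reproducibly positive difference with Clu expression.

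The timing evidence comes from one compound, and secreted factors may act differently. Check by running your weekend schedule alongside, with equal exposures, and staining for nuclear YAP.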